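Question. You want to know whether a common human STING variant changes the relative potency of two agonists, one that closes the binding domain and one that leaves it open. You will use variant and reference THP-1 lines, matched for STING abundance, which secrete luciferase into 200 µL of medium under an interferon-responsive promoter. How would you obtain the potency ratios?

Model answer. Unequal receptor expression would be the usual concern, but the lines are matched for it.

Less obviously, the compounds work differently, and it is tempting to give them one schedule. Things that proceed at different rates reach different stages in equal times. Stem-cell-derived lung cells, for instance, grow faster than primary ones, so culturing both for equally long lets the derived cells drift and understates the resemblance.

Here an early sample would undersell the slower agonist, and a late one would favour it. If the variant merely delayed one response, a single endpoint might suggest a lasting loss of sensitivity. Binding mode alone cannot tell us which compound will lag.

Since potency ratios can vary greatly with readout time, collect full curves in both lines at 8 and 24 hours. Allow for a hundredfold fall in EC50, and confirm both plateaus in the early curves. Divide each early EC50 by its late value, and compare these shifts on a log scale across independent experiments. Check onset by blotting phosphorylated STING over the first several hours, at EC80 doses defined at a stated time. Where shifts differ, add time points and report the variant's effect separately for each.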